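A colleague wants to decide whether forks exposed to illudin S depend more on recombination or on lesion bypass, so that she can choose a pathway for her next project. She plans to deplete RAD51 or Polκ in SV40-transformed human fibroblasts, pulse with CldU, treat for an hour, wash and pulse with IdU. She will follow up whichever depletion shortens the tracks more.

Her choice could rest on two nearly normal results. In one such line, even PCNA-K164R shortens tracks only slightly right after illudin S, although the shortening is significant 3 h after washout and absent from wild type. With that delay, Polκ depletion shortens tracks there and RAD51 depletion does not. An early pulse risks hiding exactly the contrast she needs.

She should insert 3 h in drug-free medium before IdU, include control siRNA and vehicle dishes, and score separated colors. She should choose her pathway from those delayed samples once the Polκ knockdown shows shortening.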